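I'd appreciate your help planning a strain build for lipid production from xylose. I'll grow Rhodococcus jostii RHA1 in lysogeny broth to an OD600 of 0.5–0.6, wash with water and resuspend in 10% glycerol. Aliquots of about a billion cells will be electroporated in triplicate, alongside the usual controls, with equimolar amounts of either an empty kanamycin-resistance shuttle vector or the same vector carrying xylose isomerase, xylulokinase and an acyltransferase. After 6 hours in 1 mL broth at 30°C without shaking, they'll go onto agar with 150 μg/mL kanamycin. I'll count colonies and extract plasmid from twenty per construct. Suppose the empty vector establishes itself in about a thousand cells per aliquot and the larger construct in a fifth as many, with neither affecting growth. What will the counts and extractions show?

We start with about 1,000 and 200 transformants per aliquot. RHA1 takes a few hours to double, and pulsed cells lag, so six unshaken hours should allow resistance to develop with perhaps one division, or two at most. Since neither construct affects growth, that multiplication preserves the ratio.

Now, we are also plating up to a billion untransformed cells, so could resistant mutants fill the plates? To match the larger construct's transformants, they would need a frequency of about two in ten million. Resistance to 150 μg/mL kanamycin is hard to gain in one step, particularly as RHA1 has several ribosomal RNA operons, which blunts a mutation in any one, and electroporation is not a strong mutagen. A rough frequency of one to ten per billion gives us a handful of colonies, at most about 5% of the smaller count. Our pulsed no-DNA control will measure that background directly.

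We could also miss plasmid that is present, because the mycolic acid envelope resists ordinary alkaline lysis. Lysozyme pretreatment normally handles this, and we can check faint preparations by PCR or transformation into E. coli.

So, plating whole aliquots, we expect roughly 1,000 empty-vector colonies and 200 with the three-gene construct, possibly a few times more after outgrowth, but still about five to one. The no-DNA plates should have few or none. All or nearly all twenty extractions per construct should yield the expected plasmid, with digests showing the insert in the larger one, leaving us plenty of clones to test on xylose.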